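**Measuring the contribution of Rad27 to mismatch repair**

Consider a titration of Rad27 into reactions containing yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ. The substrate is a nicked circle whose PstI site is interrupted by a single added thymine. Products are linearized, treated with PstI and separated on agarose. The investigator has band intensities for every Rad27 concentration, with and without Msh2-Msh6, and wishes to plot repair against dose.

The difference between these two series is an unreliable measure of repair, for two reasons.

First, PstI nicks the insertion-free strand of the uncorrected site. An Mlh1-Pms1 incision on the opposing strand, within roughly five nucleotides, then yields product-sized fragments without synthesis. Reactions lacking Msh2-Msh6 conceal this background because they fail to recruit the endonuclease.

Second, Msh2-Msh6 can restrain strand displacement by polymerase δ. Its omission may therefore increase site restoration, and with abundant Rad27 the supposed blank can exceed the complete reaction.

Proceed as follows at each dose:

1. Prepare a matched reaction lacking only polymerase, retaining every other protein, nucleotide and metal.
2. Calculate percent cleavage as 100 × fragments / (fragments + full-length linear DNA).
3. Subtract the polymerase-free value from the complete value, and plot both alongside the difference.
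4. Test mispair dependence with Msh2-Msh6(F337A). This binding-defective protein still restrains displacement but should support no mispair-directed repair.

The difference only approximates synthesis-dependent repair, since some molecules scored as background might have been corrected had polymerase been present.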